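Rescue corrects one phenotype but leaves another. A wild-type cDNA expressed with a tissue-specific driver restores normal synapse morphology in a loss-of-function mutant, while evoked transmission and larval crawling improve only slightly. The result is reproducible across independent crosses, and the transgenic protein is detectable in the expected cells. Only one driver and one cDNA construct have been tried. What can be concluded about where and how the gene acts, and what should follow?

You can conclude that this isoform, in the driver's cells, is sufficient for normal morphology, and that normal morphology does not guarantee normal transmission. You cannot yet say that the gene acts elsewhere or has two separate functions.

The likeliest explanation is the wrong level or timing of expression, since detectable protein may still be too scarce, abundant or late. Next come a requirement in other cells, a missing isoform, and a second mutation on the mutant chromosome.

First test the allele over a deficiency or an independent allele. If the functional defects disappear, they were background. Alongside, express the cDNA in wild type to check for harm, and try rescue with ubiquitous, pan-neuronal, muscle and combined drivers, including mutants carrying driver or transgene alone. With GAL4, comparing 18, 25 and 29°C gives a rough dose series, provided controls are matched. Rescue only with broader expression points to other cells, which you can confirm by tissue-specific knockdown.

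If your driver uses the gene's own enhancer, that fragment might itself impair function and mask rescue, though how often this happens is unknown. Before invoking other cells, test transmission and crawling with the driver alone in wild type. If either suffers, rescue with an unrelated enhancer covering the same cells.

If nothing works, use a genomic construct. Success there implicates isoforms or native regulation.

Look at the miniature events in your existing recordings too. Normal amplitude with reduced quantal content suggests a presynaptic release defect, whereas smaller events suggest trying the muscle first.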